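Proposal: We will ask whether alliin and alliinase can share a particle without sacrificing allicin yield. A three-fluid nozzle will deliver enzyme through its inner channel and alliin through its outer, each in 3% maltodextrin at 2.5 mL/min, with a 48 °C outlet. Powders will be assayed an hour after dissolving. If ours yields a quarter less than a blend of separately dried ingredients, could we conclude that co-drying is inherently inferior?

Review: Many readers would blame heat damage, but alliinase keeps nearly all its activity when dried in maltodextrin this gently. My concern is that two reactants of very different size share a droplet for about a second. Large molecules diffuse slowly and tend to collect at the receding surface, which solidifies first, while small ones can move into the centre, which dries last. A catalyst placed in that centre may therefore go on working as its substrate arrives.

Here alliin probably diffuses into a wet core of active alliinase and is spent early, making unstable allicin in the dryer. This arrangement costs over 20% of the yield compared with its reverse. It could account for your entire supposed shortfall, and you would reject co-drying because of how two tubes were connected.

Please feed alliin through the inner channel and alliinase through the outer, since preventing early reaction matters more than sheltering the enzyme. Keep your flows and temperature, and use about one part enzyme to ten of alliin by mass. At matching loadings, that powder should equal the blend. If it falls short, add fresh enzyme to the dissolved sample. Recovery would mean that active enzyme was limiting, whereas no recovery would point to lost substrate and call for checking the connections and any exposure to moisture.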